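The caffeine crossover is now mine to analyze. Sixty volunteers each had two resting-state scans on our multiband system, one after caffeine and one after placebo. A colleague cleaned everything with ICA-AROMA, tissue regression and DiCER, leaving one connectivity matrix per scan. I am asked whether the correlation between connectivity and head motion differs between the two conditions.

My first thought is that pairing takes care of the nuisance variation. But pairing controls for the person, and each scan still gets its own ICA from a random start. Another start would remove other components, and DiCER would magnify the change by fitting different residuals. Sixty people will not wash that out. Even with twice as many, the mean motion correlation can wander by around 0.1, which I could mistake for a caffeine effect.

So I need about ten complete repetitions. I will keep inputs and settings fixed, record new seeds, and verify that the decompositions really differ. Each repetition gets fresh tissue signals, DiCER regressors, filtering and matrices.

Within each repetition and condition, I will correlate every edge with mean framewise displacement and take the signed mean and median absolute value. Then I will report the mean and range of those summaries and their caffeine-minus-placebo differences. For sampling uncertainty, I will bootstrap the run-averaged difference, keeping each volunteer's sessions together.

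The evidence comes from single-band scans, so I must measure our multiband spread myself.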